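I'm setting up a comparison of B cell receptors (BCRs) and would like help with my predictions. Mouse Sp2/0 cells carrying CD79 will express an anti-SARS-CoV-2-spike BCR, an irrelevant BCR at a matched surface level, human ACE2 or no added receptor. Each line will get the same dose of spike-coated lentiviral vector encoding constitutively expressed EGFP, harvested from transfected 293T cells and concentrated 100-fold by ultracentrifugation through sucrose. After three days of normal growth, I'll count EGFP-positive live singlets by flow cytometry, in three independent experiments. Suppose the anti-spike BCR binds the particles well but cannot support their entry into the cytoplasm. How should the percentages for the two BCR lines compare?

Let's trace the ways a cell could turn green. Real transduction requires cytoplasmic entry, which we have ruled out for the anti-spike BCR. But the producer cells also make EGFP, so particles and co-pelleted vesicles carry some ready-made protein. A BCR that captures them could make a cell fluorescent without any entry.

How much could that give us? A 100 nm particle encloses about 5 × 10⁻¹⁹ litres. At roughly 10 to 100 µM EGFP in the producer cytoplasm, we get 3 to 30 molecules per particle. If a cell captures a generous thousand particles, it holds 3,000 to 30,000 molecules. Detection above autofluorescence takes roughly several thousand, so we might see a shift in the first hours.

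Now we let three days pass. Sp2/0 cells double roughly every 12 to 18 hours, giving a 16- to 64-fold dilution and leaving about 50 to 2,000 molecules per cell. BCRs also deliver their cargo within hours to acidic compartments, where EGFP is quenched and eventually degraded. Leftover particles could still be captured, but that finite supply is shared among ever more cells and meets the same fate. We would need a far heavier load to stay above the gate, whereas a transduced cell keeps making EGFP and holds hundreds of thousands of molecules or more.

Could binding instead boost entry through some other receptor? Mouse ACE2 works poorly with ancestral spike, and we have little reason to expect useful amounts on a myeloma line, so this should be minor too.

We should therefore expect both BCR lines to give similarly low percentages, at or near the no-receptor background, with the human ACE2 line clearly higher if the vector works in these cells. Binding alone should not produce a meaningful excess of EGFP-positive cells on day three.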